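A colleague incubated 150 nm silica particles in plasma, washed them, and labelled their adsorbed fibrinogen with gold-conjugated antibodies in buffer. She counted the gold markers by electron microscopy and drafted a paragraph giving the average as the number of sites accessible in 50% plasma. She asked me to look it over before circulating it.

Repeat the antibody incubation in fibrinogen-depleted 50% plasma, titrating to saturation alongside buffer. Expect roughly a tenth of the labelling, even with the fibrinogen still attached. Washing probably removed loose proteins that normally screen it. That estimate rests on few systems, so check it with your gold probe.

Also label plasma-exposed, washed particles in buffer to test retention, and put prelabelled particles through plasma to test detection. If both match buffer, and free fibrinogen is confirmed negligible, plasma hinders access and your paragraph should give the lower count.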